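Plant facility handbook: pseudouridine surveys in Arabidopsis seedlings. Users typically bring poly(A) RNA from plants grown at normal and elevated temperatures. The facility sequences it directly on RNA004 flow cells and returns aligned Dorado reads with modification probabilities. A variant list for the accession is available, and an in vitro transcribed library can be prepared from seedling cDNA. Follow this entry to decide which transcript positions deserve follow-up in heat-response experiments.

The most important rule is that scarce U-to-C miscalls must not count against a site. RNA004 basecalling largely removes this older signature, so requiring it can reject completely modified positions.

1. Confirm the chemistry. These steps are unsuitable for RNA002.
2. Mask the accession's variants and require at least 20 valid reads, meaning those that match the reference and are classified as modified or canonical. C calls never join the modified count, because genetic differences or mismapping can produce them.
3. Extract the reference 9-mer centred on each candidate, since the pore model covers nine bases.
4. Process the unmodified transcripts with the same model and thresholds, and find the fraction falsely called modified for each 9-mer. Without this control, all calls are provisional.
5. Compute modified reads ÷ valid reads, minus that fraction. Retain and rank sites reaching 20%. Signal that background explains is likely artefactual.
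6. Mark sites uncertain if they have low coverage, sit in low-complexity sequence or lie within five bases of another putative modification. Test high-mismatch sites with little Dorado signal separately.
7. Check the cutoffs by multiplying the binomial probability of passing by chance by the number of positions screened. With 1.2% background, four or more modified reads out of 20 arise just under once per 10,000 positions. Use your own rate, and remember that this ignores systematic error.
8. Compare replicates, but grant high confidence only with independent support, such as chemical mapping of equivalent seedlings. Expect poor overlap with existing maps. Which method errs is unresolved, so absence does not prove an artefact.
9. Verify key sites with matched modified and unmodified oligonucleotides, including mixtures. Findings are mixed across labs, and the synthetic evidence covers only a few fully modified contexts, leaving partial occupancy unproven and strong miscalling elsewhere possible.
10. Recalibrate whenever the model changes, as background may shift.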